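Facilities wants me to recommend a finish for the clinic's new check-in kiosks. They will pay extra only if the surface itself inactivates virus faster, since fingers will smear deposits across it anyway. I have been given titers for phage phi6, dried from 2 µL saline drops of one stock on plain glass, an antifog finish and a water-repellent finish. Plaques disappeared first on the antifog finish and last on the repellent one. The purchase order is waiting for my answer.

I can't recommend anything from these curves yet. Drops spread on antifog finishes and bead on repellent ones, so the same dose probably started at quite different infectious units per wetted area. Denser deposits stay detectable longer, and a tenfold density gap can shift survival severalfold. We could be paying for drop shape. For natural splashes I would keep identical drops and report their density, but this question needs a rerun at matched density.

First, I'll photograph 2 µL saline drops beside a scale on each cleaned finish. Density is concentration × volume / total wetted area, and coupon size plays no part.

Next comes the step that decides everything, which is choosing one density several logs above detection. Ideally I'll spread the same dose and volume over equal marked areas, checking that nothing retracts or escapes. If the repellent finish won't cooperate, I'll set concentration = target density × footprint / drop volume. At 10⁴ PFU/mm², a 3 mm² footprint would need 1.5 × 10⁴ PFU/µL and a 12 mm² footprint 6 × 10⁴ PFU/µL. Doses and drying times would then differ, so I'd report both.

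Every finish also gets a tenfold lower density. On plain glass, I'll check that doubling both dose and area leaves survival similar.

Holding temperature and humidity fixed, I'll sample from deposition until titers are undetectable. I'll fit log titer against log time, omitting time zero and allowing curvature, and report crossings of a common detection limit with confidence intervals.

Finally, I'll plot log survival time against log density. One shared curve would give no reason to pay extra, while a finish lying below the others would merit consideration. My memo must say that drying speed could still contribute, and that purified virus in saline may not predict what happens in greasy fingerprints.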